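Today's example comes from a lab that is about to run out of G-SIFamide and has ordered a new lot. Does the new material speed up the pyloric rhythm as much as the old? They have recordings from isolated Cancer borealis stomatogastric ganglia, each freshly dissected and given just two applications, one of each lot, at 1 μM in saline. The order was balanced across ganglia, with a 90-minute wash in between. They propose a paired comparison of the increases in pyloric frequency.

Before we approve two applications to one ganglion, we should ask whether the first changes the response to the second. With this peptide, it can. A single exposure at 10 μM in saline, or at 1 μM in hemolymph, suppresses later gastric mill activation for hours, even though the pyloric response survives. In that kind of experiment, you would need separate ganglia for each condition.

Now look at what went into this bath. It was 1 μM in saline both times, a treatment that leaves no detectable desensitization. So the paired design is sound, and we should keep it, because it removes much of the variation between animals.

Proceed as you normally would. Confirm that the frequency returned to baseline during the wash. For each application, subtract the preceding baseline from the frequency in peptide. Then subtract the old lot's increase from the new lot's, giving one difference per ganglion. Report the mean difference with its confidence interval, and see whether that interval lies within the range the lab considers acceptable.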